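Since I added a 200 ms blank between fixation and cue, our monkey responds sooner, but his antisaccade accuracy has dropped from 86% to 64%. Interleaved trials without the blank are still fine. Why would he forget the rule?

He hasn't forgotten it, as his trials without the blank show. This is the gap effect. Removing the fixation point early reduces fixation activity in the superior colliculus and lets saccade preparation build, so the cue more easily triggers a reflexive glance before the antisaccade is ready. The effect is strongest with gaps of around 200 ms.

To confirm, plot accuracy against time from cue to saccade for each condition, keeping the fastest responses. Expect guesses at first, a dip below chance around 100 ms as the cue captures his gaze, then recovery. Timing varies between setups, so check where his curves level off. Matching plateaus mean he follows the rule equally well, while a lower one with the gap suggests lapses too.

If you need his accuracy back, drop the gap, or start at 50 ms and lengthen it over sessions. If you want errors to analyse, keep it, with enough no-gap trials that his reward rate keeps him working.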